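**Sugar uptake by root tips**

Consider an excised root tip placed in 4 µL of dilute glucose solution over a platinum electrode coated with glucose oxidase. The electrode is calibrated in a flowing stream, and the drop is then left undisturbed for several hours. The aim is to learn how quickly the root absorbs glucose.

Without flow, the enzyme's hydrogen peroxide can accumulate and make glucose read high, although some setups escape this. Check using root-free drops and an enzyme-free electrode. If interference is slight, correct for evaporation and calibrate directly.

Otherwise, multiply background-subtracted current by the fraction of volume remaining and try fitting a·exp(−kP·t) + c·exp(−k·t), where kP represents peroxide clearance. As a starting assumption, the faster rate is k, glucose depletion by root and sensor together. Subtract the sensor's share. Assay glucose in harvested drops, and keep the fit only if it agrees.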